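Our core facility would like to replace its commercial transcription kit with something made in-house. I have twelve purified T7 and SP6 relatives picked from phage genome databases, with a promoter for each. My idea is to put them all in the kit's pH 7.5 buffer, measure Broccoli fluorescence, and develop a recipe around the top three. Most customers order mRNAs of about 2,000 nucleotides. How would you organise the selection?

Screen all twelve at pH 6.5 as well as 7.5, and shortlist each on its better reading. Some enzymes of this kind give roughly double to sixfold the aptamer signal at 6.5, so kit buffer alone would undersell them. Stopping at pH 7 loses most of that increase.

Run the 240-nucleotide Broccoli template for 4 hours at 37 °C with 10 µM DFHBI-1T and a T7 reference. Avoid relying on Tris below 7, where it buffers poorly.

Next, transcribe a typical customer template with each finalist at measured pH 6.5 and 7.5 in a single buffer. Compare full-length bands from equal reaction volumes on a denaturing gel.

Is this sure to deliver a replacement? No. You can rely on the paired screen to sample a peak that your original plan would miss. Lower pH for production is only worth a try, with Bis-Tris propane as a starting buffer to adjust. Even at 6.5, the enzymes known to show this peak yield less mRNA-length product than T7 at 7.5. Keep filling orders with T7 until a candidate equals its full-length yield.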